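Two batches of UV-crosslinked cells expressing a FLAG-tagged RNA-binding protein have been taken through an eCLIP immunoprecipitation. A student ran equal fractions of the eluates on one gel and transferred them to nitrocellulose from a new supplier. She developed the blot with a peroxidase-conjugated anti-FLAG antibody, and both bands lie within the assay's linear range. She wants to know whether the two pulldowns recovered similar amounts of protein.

When a blot detects labelled RNA, its signal includes any non-crosslinked RNA that the particular nitrocellulose retains, and an unirradiated control is needed to estimate that share. Here the light comes from an antibody against the protein's tag, so retained RNA contributes nothing.

Each band therefore has intensity I = kP + b, where P is protein amount, k is the shared detection factor and b is local background. Subtracting and dividing cancels k, giving P₁/P₂ = (I₁ − b₁)/(I₂ − b₂). She should use ordinary densitometry, with a ratio near one indicating similar recovery.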